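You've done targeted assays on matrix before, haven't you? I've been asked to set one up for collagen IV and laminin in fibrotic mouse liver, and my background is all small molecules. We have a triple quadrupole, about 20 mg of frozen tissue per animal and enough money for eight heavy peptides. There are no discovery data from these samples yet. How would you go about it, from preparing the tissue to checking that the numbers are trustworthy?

I haven't run one myself, but I'd start with a pooled discovery run before buying peptides. Choose two each from COL4A1, COL4A2 (both within NC1 domains), LAMC1 and LAMB1, avoiding methionine and modification sites. PeptideAtlas is your fallback.

Homogenize 10 mg, keeping insoluble material. Reduce and alkylate in 8 M urea, dilute to 2 M for Lys-C, then 1 M for overnight trypsin (1:50). Add heavy peptides before C18 cleanup, and monitor three transitions each in Skyline.

Unlike small molecule standards, these won't correct for incomplete extraction or digestion, so report relative amounts per mg tissue. Check for a digestion plateau, dilution linearity, agreement between paired peptides and CVs below 20% across five preparations. If fibrotic samples don't plateau, add hydroxylamine cleavage before digestion.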